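In rats, a single dose can hide a large difference in marrow toxicity between antibody conjugates carrying monomethyl auristatin E (MMAE). Matched hydrophilic linkers, one sensitive to neutrophil proteases and one resistant, both leave reticulocytes near control levels a week after dosing. After four weekly doses, marrow depletion is marked with the sensitive linker and minimal with the resistant one. Plan on four doses and about a month.

The likely reason is cumulative injury from cleavage by neutrophil proteases. Other proteases could be responsible, and counts at one week could miss an earlier dip and rebound. The repeated schedule works either way.

A single dose remains useful for screening acute toxicity. Expect more hydrophobic linkers to bind plasma more, and stronger binders to deplete more reticulocytes four days after dosing. This is not a like-for-like comparison, because changing the linker's peptide can also change charge and cleavage.

1. Match the nontargeting antibody, drug loading (about four per antibody) and hydrophobicity. Linker stereoisomers make a workable pair.
2. Confirm different cleavage by mass spectrometry after incubating conjugates (eight drugs per antibody for this assay, 500 ng/µL) with neutrophil elastase or proteinase 3 (10 ng/µL) for 2 hours at pH 7.5 and 37 °C.
3. Confirm similar nonspecific binding by incubating fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then measuring high-molecular-weight species by size-exclusion chromatography.
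4. Give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Three rats per group can reveal a large effect, and five or six give more margin.
5. Confirm similar antibody exposure and measure unconjugated MMAE, expecting more with the sensitive linker.
6. Count neutrophils and reticulocytes on day 8 before dosing, and on days 23 and 29. Add day 5 if you want to claim that injury is delayed.
7. Grade myeloid and erythroid cellularity in sternum and femur on day 29. If both conjugates severely deplete marrow, a lower dose is the first thing to try.

The late separation is known to hold for one stereoisomer pair on a nontargeting antibody in female Sprague-Dawley rats. Check before relying on it with other species, payloads, targeting antibodies or more hydrophobic linkers.

Anyone hoping to stop at one dose should compare counts against vehicle four and seven days after it. Clear separation between the conjugates, with matched binding and antibody exposure, makes one dose enough, but similar counts settle nothing.

By default, give all four weekly doses and judge the linkers by blood counts on days 23 and 29 and marrow histology on day 29.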